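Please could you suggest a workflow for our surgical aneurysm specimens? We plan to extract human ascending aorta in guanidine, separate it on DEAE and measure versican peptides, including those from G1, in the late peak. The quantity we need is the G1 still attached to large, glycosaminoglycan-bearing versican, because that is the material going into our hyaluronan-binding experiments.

The late DEAE peak enriches glycosaminoglycan-bearing versican and is depleted of versikine, the cleaved G1 fragment. That causes an underestimate when the aim is all the extractable G1 in an aneurysm. You want only the G1 on large molecules, so the separation suits you, whereas unfractionated extract would mix in signal from free fragments.

Dialyse into 20 mM HEPES, 150 mM NaCl, pH 7.5, run the gradient and collect the peak at 650–900 mM NaCl. Deglycosylate and digest a portion, and measure your G1 peptides there as planned.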